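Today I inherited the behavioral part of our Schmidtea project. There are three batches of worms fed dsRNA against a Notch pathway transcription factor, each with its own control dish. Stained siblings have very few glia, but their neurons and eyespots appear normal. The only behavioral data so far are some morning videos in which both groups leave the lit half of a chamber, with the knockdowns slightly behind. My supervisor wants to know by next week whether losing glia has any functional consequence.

Those videos show what the worms can do when fresh, and repeating them could make me underestimate the defect. Glia-depleted planarians can cope at rest but become slow to reach darkness, or fail altogether, after sustained stimulation that leaves controls unaffected. Poor clearance of transmitters and waste is a plausible but untested explanation. What I need is a comparison before and after a long challenge, and tapping the dish will not do.

First I will try the challenge on spare controls. It consists of 20 minutes on an orbital shaker at 50 to 100 rpm, directly under an LED lamp at 25 to 30 centimeters. If their phototaxis worsens, I will turn it down. These settings rest on little evidence, so this check matters.

For the experiment, I will block outside light, start the worms midway along the gradient and record five minutes. Both groups then get the challenge in identical dishes with equal volumes of planarian water, which I will check for warming. They go straight back into the chamber for another five minutes. Recovery time is unknown, so I will skip dark acclimation and stagger the batches to keep the delay brief and constant. Some worms will be retested without stimulation.

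I will score position every minute, with higher numbers for darker zones, and keep every worm that fails to arrive. One-sample t-tests against the midpoint, Bonferroni-corrected and excluding time zero, will show whether each group beats chance. The main comparison is (knockdown after − knockdown before) − (control after − control before), estimated with batch and repeated measurements in the model. A negative value would mean that stimulation uncovered a deficit.

Finally, I will examine speed and heading to distinguish movement from orientation, and stain the tested animals to confirm glial loss. Because this pathway is expressed elsewhere too, I will describe any deficit as consistent with a glial role.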